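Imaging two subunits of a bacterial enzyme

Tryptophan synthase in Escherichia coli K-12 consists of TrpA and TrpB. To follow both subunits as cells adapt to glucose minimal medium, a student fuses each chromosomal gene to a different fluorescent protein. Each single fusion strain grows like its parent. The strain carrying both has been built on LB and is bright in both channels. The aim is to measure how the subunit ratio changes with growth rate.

First establish that the two-color strain makes its own tryptophan. LB supplies it, and healthy single fusions say little about an assembly that may tolerate only one disturbance.

Inspecting subunit contacts cannot settle the matter. In budding yeast, individually harmless C-terminal tags on Arg2 and Arg5,6 can together cause arginine auxotrophy, although cleavage of Arg5,6 should leave Arg2's partner, the kinase, untagged. Which pair fails also varies with genotype. That evidence comes from plates in one yeast background, so the bacterial pair may well work.

To find out, wash untagged, single-tagged and double-tagged cells of every host genotype you will use. Spot tenfold dilutions from about OD 0.5 on LB, minimal agar, and minimal agar with tryptophan. If only the double fails on minimal agar and tryptophan rescues it, the pair impairs the pathway. Confirm this in independent isolates.

Before imaging, count doublings in liquid minimal medium as log2(final OD / starting OD), then redilute, since reserves might support one or two. If the pair fails, image the single fusions separately, or move a tag and retest. Feeding tryptophan leaves the defect in place.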